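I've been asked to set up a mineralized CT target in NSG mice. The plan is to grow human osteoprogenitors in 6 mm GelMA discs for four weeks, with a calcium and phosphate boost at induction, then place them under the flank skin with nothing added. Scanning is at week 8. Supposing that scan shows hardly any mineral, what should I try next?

I'd have one observation, after a long stretch of not looking. Living systems keep turning things over, so an early effect can be erased before anyone measures it. Genes do this when protein synthesis is blocked: some are held back at first, then recover, probably through stress signalling and lost feedback, and a late sample suggests they were never affected.

Here the early effect is the mineral, and eight weeks in a mouse is time to lose it. I could wrongly blame the cells and waste months on longer cultures.

Without an osteoinductive factor, mineral in these gels can be visible in weeks 1–3 and resorbed after about week 5. The evidence is thin and the reason unsettled. So I'll confirm mineral by CT before surgery, pilot weekly scans through week 5, and aim to finish terminal measurements by week 3. If the target has to last eight weeks, I'll add BMP-2 at implantation.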